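Seeing fibroblasts remodel collagen despite a high dose of TGFβ receptor inhibitor, a hasty reader would call the receptor dispensable. In fact, that dose can itself drive remodelling through another pathway, probably by an off-target action, while the intended pathway stays silent. Confirming that a tool hits its target leaves open what else it moves.

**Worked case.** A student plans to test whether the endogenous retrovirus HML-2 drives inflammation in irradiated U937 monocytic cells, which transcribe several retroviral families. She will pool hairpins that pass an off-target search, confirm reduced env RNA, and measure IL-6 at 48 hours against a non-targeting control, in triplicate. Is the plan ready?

Her env assay, like the silent receptor pathway, verifies only the intended action. Other families can also supply inflammatory RNA. Whereas the drug's extra action hides its target's role, their loss would magnify HML-2's. Nor is there a known dose adjustment that avoids it.

The plan needs an addition, because HML-2 knockdown in monocytic cells can lower distant families that sequence searches do not flag. The evidence is limited, and interferon or NF-κB feedback is only a possible cause. She should put about five other expressed families on the first validation plate, using primers that cannot amplify HML-2 and no-reverse-transcriptase controls. Each hairpin should be tested alone, in resting and irradiated cells. If other families drop, her conclusion must include them. If they hold steady, she can claim specificity among those tested.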